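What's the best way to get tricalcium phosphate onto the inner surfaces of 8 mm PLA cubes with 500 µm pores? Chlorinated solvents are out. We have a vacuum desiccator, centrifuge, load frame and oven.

I would pack them with aqueous paste, then heat bond it. Press 50 to 60 wt% TCP, ideally under 10 µm, through the cubes in a snug die at 100 to 200 mm/min, stopping around 200 N after checking that a spare tolerates it, overshoot included. Slow pressing can leave little coating, probably because water escapes and the paste stiffens before entering. Your paste may differ, so choose a speed where mass gain levels off.

Dry them, bake still packed for 30 to 45 minutes, cool and sonicate out the loose powder. Start about 5 °C above your PLA's melting peak. The packing supports the struts while their surfaces soften and grip. Split one before baking and one after washing to check the centre.

If the paste jams, vacuum wet the cubes and centrifuge in thinner slurry at about 500 g for five minutes, repeating until full. That route also suits fragile lattices better.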